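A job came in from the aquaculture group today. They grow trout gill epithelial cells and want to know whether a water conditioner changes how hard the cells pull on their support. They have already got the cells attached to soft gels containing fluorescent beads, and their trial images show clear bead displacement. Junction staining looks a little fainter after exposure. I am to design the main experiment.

Fainter junctions make me wonder whether exposed cells respond normally when the sheet closes. Untreated epithelia can pull nearly three times harder at about 80% coverage than when sealed. Cells that miss this drop can sit below controls in one state and above them in the other, so even perfect matching at one coverage could mislead. The evidence is slim and I cannot assume it extends to fish, so coverage becomes a factor to test.

I need four conditions side by side: vehicle and conditioner, each near 80% and completely closed. I will reach those states by adjusting seeding, holding culture and exposure times constant. Three independent runs with three gels per condition is my starting point.

For every field I will log coverage, cell density and T = sqrt(mean(tx² + ty²)), using the two traction components under the cells. After averaging by gel and run, I will estimate how much ln(T exposed/T vehicle) shifts between states, with a confidence interval. Plotting T itself against coverage will show which group moved, and plotting it against density will help me assess crowding.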